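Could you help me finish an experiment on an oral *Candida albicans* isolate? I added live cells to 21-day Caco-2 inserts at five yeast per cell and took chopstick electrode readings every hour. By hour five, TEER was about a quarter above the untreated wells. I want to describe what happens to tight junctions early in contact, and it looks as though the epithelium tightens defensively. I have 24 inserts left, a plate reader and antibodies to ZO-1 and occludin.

Spend those inserts on measuring permeability, because your junctions could already be opening. Even harmless yeast lift TEER for around six hours, perhaps by collecting on the monolayer. For now, you can say only that resistance rose and junction status is undetermined.

1. Qualify the inserts by TEER before dosing. Assign three each to medium alone, your isolate at 0.1 and 10 yeast per cell, and baker's yeast at both doses. A dose-dependent rise shared by both species suggests a nonspecific effect.
2. Include Lucifer Yellow at 1 mg/mL in every apical addition. Measure basal fluorescence (425 nm excitation, 540 nm emission) at time zero and hourly for eight hours. Stopping at five could miss slowly accumulating dye.
3. Compute 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Tightening predicts values consistently below 100, whereas leakage gives values above it.
4. Assay cell death alongside, since dying cells also leak.
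5. Use the spare inserts to begin membrane-fraction blots for both proteins at two, four and six hours, with untreated controls.

If flux climbs and the proteins fall in intact cells, conclude that junctions are opening, whatever the electrodes show.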